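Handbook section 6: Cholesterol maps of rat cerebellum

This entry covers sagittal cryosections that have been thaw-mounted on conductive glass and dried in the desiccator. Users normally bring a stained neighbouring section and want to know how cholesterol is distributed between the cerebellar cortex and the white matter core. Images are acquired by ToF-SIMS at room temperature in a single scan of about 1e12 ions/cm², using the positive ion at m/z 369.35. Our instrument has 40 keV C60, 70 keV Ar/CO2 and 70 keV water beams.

A molecule is counted only if it is ejected, becomes charged and survives as the ion being monitored. Gentle impacts help survival without guaranteeing the other two. This is why C60 at 40 keV gives more m/z 369 from these preparations than Ar/CO2 at 70 keV, even though it breaks more molecules.

1. **Record the ion and polarity first.** Beam rankings do not transfer between polarities. C60 strongly favours the positive cholesterol ion, while water is the choice for the negative ion at m/z 385.35 and for accompanying intact lipids.

2. **Begin with water whenever grey matter is needed.** This decision matters most. Ar/CO2 shows very little cholesterol in cerebellar grey matter. C60 can be very strong or can nearly miss it, depending on the laboratory, and nobody has established whether beam energy explains the difference.

3. **Calculate the cluster size.** Divide beam energy by the product of target energy per mass and mean constituent mass. With 70,000 eV and 18 u, use about 20,000 molecules for positive mode (0.20 eV/u) or 11,000 for negative mode (0.35 eV/u). Avoid larger clusters than the former, because yields fall below roughly 0.2 eV/u.

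4. **Confirm on spare tissue at matched dose.** Give each candidate beam about five fresh grey matter areas and five white matter areas, then compare regional means of counts / (dose × area). Water's advantage over C60 on pure films is not assured in tissue, and the evidence comes from one instrument model.

5. **Look for signal in every layer.** Cholesterol is present throughout the cerebellum. An empty layer under C60 or Ar/CO2 suggests poor sensitivity or suppression and must be rechecked with water.

6. **Validate contrast before reporting it.** Compare the white-to-grey ratio with independently measured concentrations. Prefer water for relative abundance, since it seems less affected by the surrounding matrix.

Do not extend C60's advantage over Ar/CO2 to high doses, depth profiles or frozen-hydrated samples without checking.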